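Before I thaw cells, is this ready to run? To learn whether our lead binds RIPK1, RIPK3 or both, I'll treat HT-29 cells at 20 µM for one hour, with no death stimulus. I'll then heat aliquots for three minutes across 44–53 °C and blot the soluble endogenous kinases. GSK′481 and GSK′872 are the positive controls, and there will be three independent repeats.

You needn't fear that necroptotic signalling will pull the kinases into insoluble complexes, since you aren't triggering it. What concerns me is that a binder gets counted only if it also changes how its target withstands heat. An assay resting on a knock-on effect is blind to anything that acts without producing it. Yeast geneticists meet this when they score DNA cutting by cell death: a cut near a chromosome tip can be survivable, so an excellent enzyme seems useless.

Your RIPK1 arm is sound, but the RIPK3 arm could make a dual inhibitor seem RIPK1-selective. Although GSK′872 binds and inhibits purified RIPK3, expect its cellular curve to lie on top of vehicle. The cause is unknown, but it leaves you without a positive control.

So obtain recombinant human RIPK3 kinase domain before starting. Run SYPRO Orange melts from 25 to 80 °C at 1 °C per minute, with threefold dilutions of your lead from 30 µM, and GSK′872 at 30 µM. Confirm by ADP detection, using 10 nM RIPK3 and 10 µM ATP for four hours. Trust a negative only from an assay in which GSK′872 worked.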